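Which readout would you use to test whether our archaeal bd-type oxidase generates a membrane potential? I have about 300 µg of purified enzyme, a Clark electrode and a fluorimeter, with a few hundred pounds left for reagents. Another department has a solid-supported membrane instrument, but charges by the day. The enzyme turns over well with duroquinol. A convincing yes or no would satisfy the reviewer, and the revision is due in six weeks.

I'd use oxonol VI fluorescence in proteoliposomes. It reports a positive-inside potential and fits your budget.

Reconstitute about 50 µg of enzyme at a 100:1 lipid to protein mass ratio, removing detergent thoroughly, and confirm turnover with the Clark electrode. Use matched buffers containing 50 mM potassium sulfate and about 1 µM dye, exciting near 595 nm and reading near 635 nm. Add 2 mM DTT, then start with 50 to 100 µM duroquinol. Including 0.1 µM nigericin converts any pH gradient into extra potential.

Orientation is the main catch, since duroquinol reaches both populations. Enzyme in the cellular orientation makes the interior negative, so try DiSC3(5) if oxonol shows nothing. Validate either dye with a potassium diffusion potential first.

A convincing yes is a turnover-dependent signal that collapses with valinomycin or uncoupler and is absent with empty liposomes and inhibited enzyme. Confirm inhibition on the electrode, because bd oxidases often resist cyanide. Three independent reconstitutions would leave you half your protein.

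Provisionally book a solid-supported membrane day for week four, and use it if the dyes remain ambiguous after two weeks. Discuss how to trigger turnover with the operator beforehand. A flat dye trace alone would not establish a no.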